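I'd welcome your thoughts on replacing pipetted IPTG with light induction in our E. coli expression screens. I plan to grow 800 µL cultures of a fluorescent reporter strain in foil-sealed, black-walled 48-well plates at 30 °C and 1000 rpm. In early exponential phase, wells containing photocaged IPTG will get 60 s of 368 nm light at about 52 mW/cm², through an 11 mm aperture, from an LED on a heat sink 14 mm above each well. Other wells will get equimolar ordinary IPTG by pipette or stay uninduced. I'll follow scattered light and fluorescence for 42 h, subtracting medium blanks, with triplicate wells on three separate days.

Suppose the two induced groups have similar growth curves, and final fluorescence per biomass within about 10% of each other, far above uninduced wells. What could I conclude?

If this comparison misled you despite good controls, one hidden step could be heating during illumination. An 11 mm aperture covers about 0.95 cm², so each well receives roughly 3 J. Even complete absorption without cooling would warm 800 µL by only about 0.9 °C. With the LED on a heat sink and the plate shaking, the real rise should be smaller and fade within minutes, far too little to shape a 42 h result. The similar growth curves also argue against meaningful UV damage.

Another possibility is that the caged compound induces without your light pulse, which wells lacking it would not reveal. However, dark release or contaminating free IPTG would have to produce nearly full induction to explain the match. That is unlikely for a sound stock protected from light, and an unilluminated caged-IPTG well would check it cheaply.

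Finally, matching endpoints could conceal incomplete or slower release of IPTG if the dose saturates expression. That is plausible, but it limits claims about uncaging yield without undermining the expression result. Your fluorescence time courses will show any important lag.

You could conclude that, for this strain, reporter and dose, 60 s of illumination with photocaged IPTG gives final expression per biomass comparable to pipetted IPTG, with no evident growth penalty. It is a workable replacement under these conditions, although screens using lower, graded doses would need their own calibration.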